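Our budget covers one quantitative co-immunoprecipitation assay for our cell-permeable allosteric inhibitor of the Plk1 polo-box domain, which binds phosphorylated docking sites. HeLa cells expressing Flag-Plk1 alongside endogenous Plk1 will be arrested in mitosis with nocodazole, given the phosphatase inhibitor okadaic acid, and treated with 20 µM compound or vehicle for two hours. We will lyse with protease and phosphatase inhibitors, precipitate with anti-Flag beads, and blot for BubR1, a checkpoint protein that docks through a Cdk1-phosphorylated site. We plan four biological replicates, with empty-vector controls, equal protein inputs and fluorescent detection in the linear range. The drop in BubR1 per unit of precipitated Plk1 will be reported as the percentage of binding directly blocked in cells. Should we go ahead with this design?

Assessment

Less BubR1 on the beads would show that less complex was recovered, but would it show direct blockade? BubR1 binds only when its docking site is phosphorylated, so losing that phosphate would produce an identical blot. Two hours at 20 µM leaves time for the compound to lower Cdk1 activity or weaken the arrest, whether through Plk1 or another target, though laboratories differ on whether BubR1 binding is lost this way. Nocodazole holds cells in mitosis only while the checkpoint works. Okadaic acid slows dephosphorylation, which helps, but it also disturbs mitotic regulation and cannot guarantee equal site occupancy. Nothing in the design measures that occupancy.

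Does the bead signal preserve what existed in the cell? Lysis and washing greatly dilute the compound, while phosphatase inhibitors preserve the docking sites. If inhibition is reversible, freed Plk1 could rebind BubR1 during precipitation and erase a real effect. Adding compound to the buffers would prevent that, but could disrupt complexes that had survived in cells. Either way, the percentage may partly reflect events in the tube.

Could endogenous Plk1 distort the comparison? It competes for BubR1, but it is present in both arms and is inhibited too, so I would not expect it to create a drop. Uneven recovery and nonspecific binding are also handled by normalising to precipitated Plk1, using empty vector and keeping detection linear. Four replicates will improve precision, though they cannot remove a bias shared by all four.

I am confident that this design cannot support a percentage directly blocked in cells, even though the compound may well act directly. I would run the assay with one addition, probing the same inputs for docking-site phosphorylation, at threonine 620, relative to total BubR1. I would also report the result as the reduction in BubR1 recovered with Plk1 after treatment. If phosphorylation and BubR1 levels hold steady, a drop is consistent with direct inhibition, and if they fall, the direct share cannot be assigned.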